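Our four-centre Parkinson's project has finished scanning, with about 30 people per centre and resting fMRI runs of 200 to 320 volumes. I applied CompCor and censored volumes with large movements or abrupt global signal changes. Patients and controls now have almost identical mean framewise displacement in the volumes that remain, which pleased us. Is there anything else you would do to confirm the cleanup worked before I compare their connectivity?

Yes, I would test connectivity against the amount censored. Censoring pulls people's mean displacement together by deleting their largest movements, and that mean does not count volumes lost to movement or signal jumps. Even a formal test against it can pass while heavily censored people have systematically different connectivity.

Begin with three numbers per person: mean displacement in surviving volumes, volumes censored and fraction kept. Choose 1,000 random grey matter voxels, the same for everyone, and compute connectivity between all pairs.

Taking one centre at a time, so that centre differences cannot confound the result, correlate each connection with each number across people. This is a QC-FC analysis. Repeat it with the numbers randomly reassigned among people to see what chance produces. The area shared by the real and chance density curves should exceed 95% for all three. If displacement passes and fraction kept fails, the cleanup has not passed.

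In that event, reconsider your denoising and plot each person's connectivity distribution, looking for a peak near zero and a slightly positive mean. Drop corrupted scans and normalisation failures you cannot repair. Also drop extreme cases, meaning a fraction kept under Q1 − 3 × IQR or motion over Q3 + 3 × IQR, where Q1 and Q3 are your sample's quartiles and IQR is their difference. Use the fraction because your longer runs have more volumes to lose.

Now repeat all three tests. Should one remain low, you can remove whoever kept the smallest fraction, retest, and continue only until everything passes. Needing many removals means the denoising should change.

Finish this before looking at patient differences, and publish the initial and final overlaps. Evidence for the procedure is limited, 95% is a convention, and exclusions tuned to a check flatter its score. Read a pass as showing little widespread linear dependence on these measures.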